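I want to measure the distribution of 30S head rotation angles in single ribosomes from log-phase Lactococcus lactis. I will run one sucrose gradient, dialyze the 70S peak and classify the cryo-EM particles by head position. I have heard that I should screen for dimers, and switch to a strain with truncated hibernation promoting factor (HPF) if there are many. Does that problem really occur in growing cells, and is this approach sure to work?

Yes, it occurs. Dialyzed 70S material from growing cells gives abundant 100S dimers on grids in at least one strain of your species. Because the partners meet through their small subunits, you cannot assume that their head angles represent single ribosomes.

And yes, screening tells you whether your grids are affected. Tally a few hundred ribosomes from the dialyzed sample in sparsely covered areas. Accept only pairs linked by their 30S subunits, and verify the link in 2D averages. With only occasional dimers, measure your angles and quote that background. With many, stop treating the preparation as a monomer sample, though it may be worth keeping for a dimer reconstruction.

The strain change is less certain. Removing HPF or its C-terminal domain is the first thing to try, but the new preparation has to pass the same count. Its angles should also be reported as those of a mutant.

Screen your wild type first, and move the rotation measurement to the truncated strain only if the wild type fails and the mutant passes.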